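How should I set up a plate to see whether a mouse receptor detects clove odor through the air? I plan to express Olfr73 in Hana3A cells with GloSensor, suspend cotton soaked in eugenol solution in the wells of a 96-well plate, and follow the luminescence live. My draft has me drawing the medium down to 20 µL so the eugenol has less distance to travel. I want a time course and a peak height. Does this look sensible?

Leave 50 µL on the cells, and use that same volume in every well, blanks included. A shorter path sounds helpful, but for odorant receptors in HEK293T cells read with GloSensor, going from 50 to 20 µL takes away about two thirds of the peak vapor response. Your receptor and line are a little different, but the precaution costs next to nothing. With your draft, a faint trace could persuade you that Olfr73 barely detects airborne eugenol when the setup was responsible.

Here is how I would run it.

1. Load the transfected cells for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent.
2. Set every well to 50 µL of that medium. Include wells that will receive no odorant and a few for a leak control. Be as careful with these as with the test wells, because a difference in volume can pass for a difference in receptor activity.
3. Lodge a 7 mm cotton ball in each well, clear of the liquid, and let the plate equilibrate for 20 minutes.
4. Pipette 150 µL of 100 µM aqueous eugenol onto the cotton in the test wells. Give the leak controls forskolin on their cotton instead.
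5. Record luminescence every five seconds for an hour.
6. At each time point, subtract the signal of the unstimulated wells. The resulting curve is your time course, and its maximum is your peak height.

Look at the forskolin wells before you interpret the eugenol curves. Forskolin is nonvolatile, so it can stimulate the cells only if liquid gets from the cotton into the medium. If those wells respond, reseat the cotton and repeat the run. If they stay at baseline, report the eugenol curves as vapor responses measured under 50 µL of medium.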